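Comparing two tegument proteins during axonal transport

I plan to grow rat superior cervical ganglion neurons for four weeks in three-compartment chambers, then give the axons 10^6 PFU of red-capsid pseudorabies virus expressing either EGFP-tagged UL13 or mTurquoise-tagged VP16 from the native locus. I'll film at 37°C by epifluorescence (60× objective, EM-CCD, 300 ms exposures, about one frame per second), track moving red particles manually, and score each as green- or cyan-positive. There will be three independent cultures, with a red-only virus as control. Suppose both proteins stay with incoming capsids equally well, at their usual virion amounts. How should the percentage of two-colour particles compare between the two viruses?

Follow one particle into the axon. Its envelope fuses, it sheds part of its tegument, and the capsid engages dynein. By your assumption, it keeps the same proportion of either protein. It then travels at roughly 1–2 µm per second, so during each 300 ms exposure its light is smeared over about half a micron, against axonal autofluorescence and out-of-focus inoculum. Whether you call it two-colour depends on the absolute number of fluorophores aboard.

That is where the viruses differ. VP16 is a major structural tegument protein, with roughly hundreds to a thousand or more copies per virion. UL13 is a kinase and a minor component, plausibly present in tens of copies, although that is a rough estimate. Detecting a moving spot by widefield imaging in axon bundles probably takes some tens of fluorophores. VP16 could therefore lose much of its load and remain visible, whereas UL13 starts near or below the limit. EGFP's somewhat better detectability is unlikely to offset a tenfold or greater difference in abundance. The red-only virus establishes background and bleed-through, but cannot show how many real carriers you miss.

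The particle also bleaches as you film it. Over a short track this is probably secondary, especially if you score the first frames, though it will push an already marginal UL13 signal further down.

I would expect a substantially lower two-colour percentage with EGFP-UL13, possibly near zero, despite equal retention. That would not show that UL13 leaves the capsid. First image intact virions of both stocks on glass with identical settings, measuring the positive fraction and intensity above background, and remember that stationary particles are the easier case. If UL13 is marginal there, use a brighter tandem tag or more sensitive imaging before interpreting its absence in axons.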